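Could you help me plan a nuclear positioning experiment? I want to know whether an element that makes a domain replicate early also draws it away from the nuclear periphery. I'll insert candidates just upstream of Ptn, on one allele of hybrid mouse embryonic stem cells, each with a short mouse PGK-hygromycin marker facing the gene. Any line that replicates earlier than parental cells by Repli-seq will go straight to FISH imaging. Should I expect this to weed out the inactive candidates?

Repli-seq ratios come from newly copied DNA in early and late S-phase cells, so they report the combined effect of everything you insert. At your site, a short mouse PGK marker can advance replication alone. Inactive candidates could therefore pass your screen, and you would be imaging lines chosen for their marker.

Build the donors with human PGK driving a 2.0-kb hygromycin-TK unit with a polyA signal. This causes no detectable advance there and, despite lower expression, supports selection at 350 µg/mL hygromycin. Don't let it drive Ptn itself, because transcription through that long gene advances the domain. Nor would I count on merely blocking readthrough from mouse PGK, since its effect may not depend on transcription.

Next, compare two independent cassette-only clones with parental cells, using log2(early/late) in 50-kb windows and correcting for natural homolog differences. If they shift beyond replicate variation, try excising the cassette and retest. Once the baseline is steady, image only the candidates that advance beyond it, and include the control clones in the FISH.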